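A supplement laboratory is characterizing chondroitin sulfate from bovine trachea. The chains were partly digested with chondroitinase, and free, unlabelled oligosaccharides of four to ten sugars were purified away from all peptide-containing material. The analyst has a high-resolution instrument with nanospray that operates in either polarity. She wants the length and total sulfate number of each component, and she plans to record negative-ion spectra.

Acquire in negative mode as planned, and count sulfates from the intact ions. That choice needs reconsidering when the chains are attached to peptides that must be identified. Negative ions sequence peptides poorly, and switching polarity takes time from weak precursors. For such glycopeptides, positive mode alone can serve, because extensive sulfate loss occurs in HCD and appears limited in gentle nanospray. These fractions contain no peptide, so there is no sequencing to protect. Acidic sugars readily form anions, and deprotonation helps stabilize their sulfates.

The calculation follows from how the molecules and ions arise.

1. Chondroitinase cleaves by elimination, without adding water. An internal fragment therefore has an unsaturated end and weighs 379.1115 Da per disaccharide before sulfation. No linker or peptide term is needed.

2. Each sulfate adds 79.9568 Da. A fragment with n disaccharides and s sulfates has the neutral mass M = 379.1115n + 79.9568s. A saturated fragment with the same even number of sugars, from the original chain end, is 18.0106 Da heavier.

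3. Spraying removes z protons. Read z from the isotope spacing, which is about 1/z, and convert the monoisotopic peak using M = z × (m/z + 1.00728).

4. Sodium can replace acidic protons. Subtract 21.9819 Da for each replacement before assigning a composition.

5. Rearranging gives s = (M − 379.1115n)/79.9568. Try n from two to five, and accept the composition with integer s that matches within the instrument's calibrated accuracy. The chain has 2n sugars.

6. Anions can still shed sulfate when activated, so keep the source and transfer settings soft. Spray a pure sulfated standard under the same conditions and look for a peak 79.9568 Da lighter in neutral mass. If it is substantial, reduce the voltages and measure again.

The resulting length and sulfate total answer the analyst's question. Sulfate positions would require separate fragmentation work.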